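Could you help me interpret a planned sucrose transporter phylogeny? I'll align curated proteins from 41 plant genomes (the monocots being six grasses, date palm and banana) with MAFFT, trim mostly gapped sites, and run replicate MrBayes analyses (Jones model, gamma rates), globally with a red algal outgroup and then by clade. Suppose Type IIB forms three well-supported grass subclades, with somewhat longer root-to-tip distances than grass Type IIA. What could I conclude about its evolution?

The Jones model was derived from a broad collection of mostly soluble proteins, and its usual application assumes similar amino acid composition across lineages. Sucrose transporters are hydrophobic membrane proteins, and grass genes are often GC-rich, which can shift composition. Some misfit is therefore likely. However, both types share the same twelve-helix architecture and are compared in the same genomes, so much of the error should affect them alike. Their conserved cores also provide several hundred alignable positions. Misfit could alter a small length difference, but is unlikely to invent three well-supported groups.

The method also relies on enough sampling to reveal repeated substitutions, so having only eight monocots raises the possibility of long-branch attraction. That artefact misgroups branches that are already long, rather than making slowly evolving genes appear fast. Sparse sampling leaves branches undivided, but does not add to the root-to-tip total, and missed substitutions tend to shorten it. To explain this result, attraction would have to repeatedly unite unrelated sequences from fairly close grass relatives, which is implausible at modest divergence. The distant red algal outgroup could disturb the deep root, so the length comparison is best made from the common ancestor of IIA and IIB, with the separate clade analyses checking the groupings.

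Provided each subclade contains the major grass lineages sampled, the natural reading stands: Type IIB expanded through at least two duplications before those grasses diverged, and the three copies were retained. If date palm and banana fall outside the combined three, the duplications probably followed the grass lineage's separation from them. The longer paths suggest a modestly higher average rate of amino acid substitution than in Type IIA, since both have had equal time since their common ancestor. They do not distinguish relaxed constraint from positive selection or establish new functions, which would require codon-based and functional evidence.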